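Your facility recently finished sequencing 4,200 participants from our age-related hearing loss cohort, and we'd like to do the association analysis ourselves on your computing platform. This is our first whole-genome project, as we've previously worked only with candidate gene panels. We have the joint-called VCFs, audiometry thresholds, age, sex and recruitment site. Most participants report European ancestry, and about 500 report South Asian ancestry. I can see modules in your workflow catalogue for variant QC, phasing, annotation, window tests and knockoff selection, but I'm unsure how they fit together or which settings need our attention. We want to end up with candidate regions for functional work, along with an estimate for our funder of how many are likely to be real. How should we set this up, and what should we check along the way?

Run the modules in the order you listed, piloting on chromosome 22. Your funder's estimate depends on the knockoff generator, so choose sequential regression, as in KnockoffScreen. When each window is scored by its own p-value, hidden Markov model knockoffs can exceed the target false discovery rate (FDR), even for common variants.

1. In QC, remove contaminated, duplicate and sex-mismatched samples, and keep PASS variants with at least 95% call rate. Calculate kinship and ancestry principal components (PCs).

2. Phase everyone together if you need haplotypes (sequential knockoffs don't), then annotate using the matching genome build.

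3. Use better-ear average thresholds as a continuous trait, inverse-normalised, adjusting for age, age squared, sex, site, sequencing batch and ten PCs.

4. Test common variants singly, and those below 1% frequency in half-overlapping 2 kb windows and by gene. Use a mixed model for relatives. Check QQ plots, as inflation above about 1.05 suggests ancestry or batch effects.

5. Generate five knockoff copies, if supported, within each ancestry group, using unrelated participants. Fix the FDR beforehand at 10%. Check it by running a few hundred simulated traits with planted causal variants through the pipeline, averaging the fraction of selections containing none (zero if nothing is selected).

6. Inspect the reads behind each hit, and check that no single site or carrier drives it.

If the target holds, you can tell your funder to expect about 90% of selections to be real associations on average. Otherwise, report the simulated FDR. Either figure becomes rougher once you merge windows into regions, and it doesn't establish causality.

Warn them too that 4,200 people may yield few or no selections. In that case, rank regions as exploratory and seek support in UK Biobank hearing results before starting functional work.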